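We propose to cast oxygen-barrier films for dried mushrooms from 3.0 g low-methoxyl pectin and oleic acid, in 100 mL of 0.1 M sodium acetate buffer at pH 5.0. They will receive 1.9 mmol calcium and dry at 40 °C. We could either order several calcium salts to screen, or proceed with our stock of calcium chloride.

Review. A crosslinking salt is being added to weak acid groups, which can lose their charge if the pH slips. In unbuffered pectin, chloride lowers the pH to about 3.5, and equimolar propionate or acetate can give a better oxygen barrier, probably by preserving carboxylates. Findings vary among labs, so anyone using such a recipe should compare the salts.

That explanation needs a pH that can fall, however, and yours is buffered at 5.0. About 97% of the pectin's carboxyls are already ionized, and acetate is abundant. A screen has little to offer. Use the stock chloride, 211 mg if anhydrous, dissolved and added gradually with vigorous stirring.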